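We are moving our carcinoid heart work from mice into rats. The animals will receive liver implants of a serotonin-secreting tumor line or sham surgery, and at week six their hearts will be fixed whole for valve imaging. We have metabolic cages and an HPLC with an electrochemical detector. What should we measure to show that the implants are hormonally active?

Pilot urinary serotonin alongside its metabolite 5-HIAA before choosing an endpoint. Although 5-HIAA is the clinical marker, in mice it can stay near control levels while the right heart valves remodel and urinary serotonin rises severalfold. That evidence is thin and laboratories report mixed results, so your pilot must establish what holds in rats.

1. House each rat individually, collect its final 24 hours of urine, and freeze it promptly.
2. Thaw, spin at 2,000 × g for ten minutes at 4°C, and acidify to pH 2–3.
3. Measure unconjugated serotonin on a C18 column against 50–5,000 nM standards, using sham urine to set the dilution and quantification limit.
4. Measure creatinine in the same sample and compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] with concurrent shams.
5. Plot both markers against tricuspid and pulmonary valve volumes.

If serotonin separates the groups and follows the valves, make it primary, even if 5-HIAA is flat. Blood is a poor fallback, since peripheral samples may miss the excess and cardiac puncture endangers the valves.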